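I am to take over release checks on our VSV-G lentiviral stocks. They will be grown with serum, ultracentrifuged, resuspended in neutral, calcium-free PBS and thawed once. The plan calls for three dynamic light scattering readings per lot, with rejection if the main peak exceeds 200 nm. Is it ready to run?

That limit assumes each object is one virion. Whenever units move as a group, a method blind to the joins reports an oversized individual. Spontaneous signals at overactive fly synapses similarly overstate one vesicle, probably because several release together. My "particle" could be many virions, and I could discard usable lots.

So it isn't ready. With serum scarce, this vector self-aggregates even in this buffer, and can peak near 400-500 nm without necessarily being inactive. Before rejecting anything, I'll titrate serum to 10% across several vector dilutions, below pH 7.4, with mock controls. A fading large peak would point to clusters. Because serum adds its own scattering, I'll also require the treated sample's signal to survive a 0.2 µm filter.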